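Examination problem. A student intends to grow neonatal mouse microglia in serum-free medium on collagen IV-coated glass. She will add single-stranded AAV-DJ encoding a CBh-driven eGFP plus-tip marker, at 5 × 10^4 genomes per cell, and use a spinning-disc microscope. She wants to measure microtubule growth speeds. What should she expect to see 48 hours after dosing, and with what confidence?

Model answer. The prediction requires carrying knowledge from one set of conditions into another. Where an outcome depends jointly on the agent, its target and their environment, a sweeping description such as "resistant" is a poor guide to any single case.

The stock answer here is that she will see nothing, because microglia take up AAV poorly and single-stranded vectors need most of a week. That may underrate her capsid, and lead her to skip a useful session or replace a working vector.

Indeed, when these cells are grown in serum, the same vector and dose can give dim, uniform comets within two days, while inflammatory markers show no detectable increase. However, the mechanism is unknown, laboratories disagree, and removing serum changes the cells' state. Early labelling is therefore plausible but unproven in her medium.

She should run serum-free wells beside wells with 10% FBS and 10 ng/mL CSF-1, testing her dose and threefold either side. At 48 hours she should count fluorescent cells, take five-minute movies, and compare inflammatory transcripts with untreated and LPS controls. Trackable comets and a quiet baseline in her medium would justify proceeding at two days. Failure there would be her reason to try mRNA or a specialised capsid.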